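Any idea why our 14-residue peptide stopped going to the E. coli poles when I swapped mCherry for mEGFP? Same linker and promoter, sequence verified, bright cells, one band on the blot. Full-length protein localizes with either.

My best bet is that mCherry was helping to make the polar signal. Although nominally monomeric, it appears to self-associate weakly in E. coli, and the nucleoid pushes clusters to the poles. mEGFP is much less prone to this.

Either the peptide binds a polar target weakly and needs two or more copies together to hold on, or the red foci were simply aggregates. The full-length protein presumably supplies its own oligomerization or additional contacts.

I'd first image the red fusion beside mCherry alone across an induction series, though a diffuse free tag won't rule out pairing. Foci that appear only at high expression, look refractile in phase contrast or pellet after lysis suggest aggregation. Loss of foci with a mutation that delocalizes the full-length protein, or on deleting its partner if known, argues for real binding.

Then compare the peptide on monomeric superfolder GFP (V206K) and two dimerizing versions, one with K206A and one with N149Y, at similar protein levels. Foci with only the dimerizing fusions, while the free tags stay diffuse, suggest it is sufficient when dimerized.

To confirm, add a GCN4 leucine zipper to the mEGFP fusion, with a mutant or scrambled peptide version as the control. If only the wild-type peptide returns to the poles, you have a real motif that needs avidity. If neither does, try a tetramerizing coiled coil, or extend the peptide with native sequence until it localizes on mEGFP.

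Image live cells at the same growth stage, since stationary phase encourages polar aggregates, and hold off calling the 14 residues sufficient on the mCherry result alone.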